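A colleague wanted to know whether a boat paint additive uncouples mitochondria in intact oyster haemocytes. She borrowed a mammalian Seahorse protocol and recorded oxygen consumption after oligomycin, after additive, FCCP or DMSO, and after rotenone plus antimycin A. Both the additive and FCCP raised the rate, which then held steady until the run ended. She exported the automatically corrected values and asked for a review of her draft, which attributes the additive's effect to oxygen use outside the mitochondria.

The draft could dismiss a real uncoupler, since its reasoning would also dismiss FCCP, the positive control. The software labels everything left after rotenone plus antimycin A as non-mitochondrial. That holds only if the inhibitors stopped mitochondrial respiration, and these traces give no sign that they did. The mitochondrial share is therefore unknown.

She should first compare the inhibitors with vehicle on haemocytes and test the same stocks on mammalian cells. Insensitivity has been reported in Echinococcus germinal layer cells, but that evidence is thin and cannot settle what oysters do. If she obtains a clear lower plateau, the usual correction applies.

If working stocks still do nothing, she should drop that injection and the subtraction. For each well, she should take the rates immediately before and after the test injection and calculate (after − before) / before, checking that the earlier rate is well above cell-free background. She should then stain treated cells with TMRE to assess membrane potential. A larger rise and dimmer staining than with DMSO would support uncoupling.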